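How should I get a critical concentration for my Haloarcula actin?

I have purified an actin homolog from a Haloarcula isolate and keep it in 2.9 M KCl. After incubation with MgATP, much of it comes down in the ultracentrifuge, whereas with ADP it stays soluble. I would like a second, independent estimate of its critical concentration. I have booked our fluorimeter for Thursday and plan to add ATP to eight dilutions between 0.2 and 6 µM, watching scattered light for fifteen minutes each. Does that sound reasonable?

Those traces could stay flat, because a haloarchaeal actin can pellet yet scatter undetectably without a crowding agent. First test 6 µM protein with and without about 17.6% PEG 8000, using 3 mM MgATP alongside ADP and protein-free controls. If PEG is needed, include it throughout. Incubate your dilutions for three hours at 37 °C, read at 90° and 315 nm, subtract matched blanks, and fit the concentration where the signal starts rising. Expect roughly the PEG-free pelleting value, but check, since crowding can shift it and this recipe rests on one protein.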